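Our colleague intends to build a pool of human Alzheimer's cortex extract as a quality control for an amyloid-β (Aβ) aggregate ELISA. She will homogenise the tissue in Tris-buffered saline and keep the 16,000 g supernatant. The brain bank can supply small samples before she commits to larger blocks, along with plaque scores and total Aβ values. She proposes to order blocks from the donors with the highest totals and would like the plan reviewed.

The preparation is reasonable, but donors should be selected on signal in the intended extract. Total Aβ need not predict it. Among 18-month-old mice, tg-UppSwe carries much less Aβ than tg-ArcSwe or tg-Swe, but leads them in 3D6-3D6 aggregate ELISA after 16,000 g and trails them after 100,000 g. Whether human tissue shows such a reversal is not established, so she should check before ordering.

She should request samples spanning the range of burdens and extract several pieces per donor identically. Each supernatant should be mixed and split, with half spun at 100,000 g and half kept cold in a matching tube. Both halves then go into her own ELISA in dilution series, with amyloid-negative cortex as the blank. Differences within replicate scatter are ties.

If much of the signal sediments, she should avoid calling it small oligomers and, as a precaution, mix while aliquoting. Diffuse plaque scores are not an established shortcut for selection. She should order the donors that yield most at 16,000 g and state that spin on the pool's label.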